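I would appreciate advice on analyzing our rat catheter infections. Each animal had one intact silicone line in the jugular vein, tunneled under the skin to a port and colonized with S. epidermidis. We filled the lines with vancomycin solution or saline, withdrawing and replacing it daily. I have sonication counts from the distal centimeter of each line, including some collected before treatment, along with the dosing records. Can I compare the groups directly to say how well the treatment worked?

Counts like yours arise when bacteria attach to a catheter wall, form biofilm, and are then bathed in whatever solution fills the line. Sonication dislodges the survivors, and plating estimates how many can still grow.

Such counts can mislead when loose pieces of tubing are buried under the skin and the antibiotic is given systemically. Those pieces have no flow and become stopped up by tissue and immune cells, so the drug may barely reach the interior. The remedy there is to open them lengthwise before inoculation and place them lumen down against the tissue.

You put the drug directly into the lumen and renewed it daily. It had access to the biofilm, and an intact vascular line is the right model for this lock treatment. Go ahead with the ordinary comparison.

1. Convert each plate count to CFU per segment. Multiply colonies by the dilution factor and the total sonication volume, then divide by the volume plated.
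2. Take log10 of each value. For segments with no growth, state the detection limit and apply one consistent rule, such as assigning that limit.
3. Treat each rat as one observation, averaging any replicate plates first, and plot all the animals.
4. Calculate the log reduction as the saline group mean minus the vancomycin group mean, and give its confidence interval. A difference of one means a tenfold lower geometric mean burden.
5. Compare the treated group with the lines collected before treatment. A fall below that baseline supports killing, while an unchanged burden alongside rising controls suggests growth suppression.
6. Confirm the finding on a separate occasion, keeping concentration, dwell time and recovery the same.

Report the result as the effect of this lock regimen on the sampled segment. If the reduction is small, report that as it stands, since it gives you no reason to redesign the catheter.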